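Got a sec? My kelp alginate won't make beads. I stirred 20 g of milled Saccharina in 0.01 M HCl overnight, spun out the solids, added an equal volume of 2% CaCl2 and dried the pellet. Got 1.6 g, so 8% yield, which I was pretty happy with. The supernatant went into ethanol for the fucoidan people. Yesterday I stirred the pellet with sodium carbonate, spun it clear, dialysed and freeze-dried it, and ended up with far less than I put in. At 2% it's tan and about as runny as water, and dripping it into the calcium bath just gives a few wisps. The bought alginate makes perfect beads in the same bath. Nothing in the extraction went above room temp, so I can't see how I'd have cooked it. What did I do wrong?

Your alginate almost certainly stayed in the solids you first spun out. Dilute acid extracts fucoidan and laminarin but leaves most alginate insoluble. Calcium isn't selective, so you still get a pellet. Yours was probably salts, fucoidan and a few short alginate fragments, hence the dialysis loss and wisps. Record the 8% as "CaCl2-precipitated solids, alginate content undetermined". Some alginate can also escape the calcium, so have the fucoidan people check their fraction for mannuronic and guluronic acids.

Use those first solids if you kept them, or start with fresh kelp:

- Wash in 0.1 M HCl for an hour to remove calcium, then rinse.
- Stir in 1 L of 2% sodium carbonate per 20 g of kelp for three hours at 50 °C.
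- Dilute until pourable, spin, and keep the liquid.
- Add two volumes of ethanol, wash the fibres in 70% ethanol, and dry.

Expect roughly 3 to 5 g. Before precipitating, check that a little neutralised extract gels in your calcium bath. If it doesn't, extract the solids overnight.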